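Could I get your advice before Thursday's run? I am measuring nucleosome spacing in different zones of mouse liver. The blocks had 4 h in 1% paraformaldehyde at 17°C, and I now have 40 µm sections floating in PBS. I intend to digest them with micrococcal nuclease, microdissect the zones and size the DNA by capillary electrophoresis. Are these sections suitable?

Yes, use them as they are. Cutting down to about 10 µm is necessary when MboI must digest intact sections for Hi-C. Your enzyme is micrococcal nuclease, which digests liver well at 40 µm with this fixation.

Titrate it on spare sections in calcium-containing buffer at 37°C, stop with EGTA, and choose a dose giving a clear nucleosomal ladder. Then digest the remaining sections, dissect, reverse the crosslinks and purify the DNA. For each zone, plot band size against nucleosome number. The slope gives the repeat length.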